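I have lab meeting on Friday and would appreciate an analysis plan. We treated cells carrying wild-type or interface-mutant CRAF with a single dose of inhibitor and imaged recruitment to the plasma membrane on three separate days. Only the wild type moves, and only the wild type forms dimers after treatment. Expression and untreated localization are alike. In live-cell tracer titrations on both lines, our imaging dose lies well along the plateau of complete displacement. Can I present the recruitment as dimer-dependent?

Yes, go ahead with the ordinary comparison. Interface mutations sometimes lower a kinase's affinity for an inhibitor, and that matters when the chosen dose fills the wild-type pocket but leaves much of the mutant empty. Your dose saturates both proteins inside cells. Any affinity difference therefore cannot account for the missing recruitment, and purified-protein measurements or higher doses would not change the interpretation.

For each cell, subtract background and divide membrane fluorescence by cytoplasmic fluorescence, using identical segmentation settings for both lines. Average those ratios within each condition and day. Next, subtract the untreated mean from the treated mean for each construct, and compare these changes between constructs. Treat days as your replicates, because cells sharing a dish are not independent.

On the slide, show the daily values and the estimated difference with its confidence interval, next to the dimerization and occupancy data. You can say that drug-bound CRAF which fails to dimerize also fails to relocate, supporting dimer dependence for this inhibitor at this dose.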